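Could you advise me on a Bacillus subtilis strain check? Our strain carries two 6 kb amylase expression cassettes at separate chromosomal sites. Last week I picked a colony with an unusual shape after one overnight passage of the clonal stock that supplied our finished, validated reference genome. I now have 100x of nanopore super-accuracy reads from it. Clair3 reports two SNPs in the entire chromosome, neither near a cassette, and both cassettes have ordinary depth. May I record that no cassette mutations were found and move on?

Most people would start by intersecting the variant list with the cassette coordinates and checking coverage, and that is the right approach for your colony.

The time to distrust it is when long duplicated regions are also packed with differences from the reference, as can happen with an unrelated isolate. Those differences can make reads align to the wrong copy, leaving mixed bases that Clair3 passes over at normal depth. Establishing identity then takes base counts and reads anchored outside each copy, with Medaka as a second opinion.

Your colony is one overnight passage from the very stock used for the reference. That allows an occasional mutation, but gives no reason to expect dense divergence, and two SNPs across the chromosome fit that history. You have the duplication without the divergence that drives the problem. I would finish as follows.

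1. Confirm that you mapped to the finished reference containing both cassettes, and that the Clair3 model suits your basecalling. This catches simple file and settings errors.
2. Query both cassette intervals, promoters included, for SNPs and indels. Include filtered records so that you see everything the caller considered.
3. Check that coverage continues through each cassette and its chromosome junctions. Look for gaps or stacks of clipped reads, because a small-variant caller is not designed to report large rearrangements.
4. View the two reported SNPs and confirm support on both strands. Annotate the affected genes, since these are your first candidates for the colony shape.
5. Restreak the colony to see whether its appearance is inherited, and freeze a stock.

Provided the sequence checks pass, write "no mutations detected in either cassette relative to the parent," together with the depth and software versions. You can then turn to the two SNPs without reconstructing each cassette separately.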